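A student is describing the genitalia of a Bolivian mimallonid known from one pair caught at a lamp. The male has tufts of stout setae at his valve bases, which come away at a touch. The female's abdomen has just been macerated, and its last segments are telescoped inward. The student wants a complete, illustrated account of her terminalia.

**The male's setae detach easily, so what might the female contain?** She may carry some in pouches beside her papillae anales, apparently received during mating.

**What must precede cleaning or extension?** Photograph her retracted terminalia dorsally and ventrally, because extension alone can expel most of the contents and make full pouches look almost empty.

**What follows?** Extend slowly, save each side's contents separately, compare them with his setae and hers, and photograph again. How often loss occurs is unknown, so check the two sets of images for it.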